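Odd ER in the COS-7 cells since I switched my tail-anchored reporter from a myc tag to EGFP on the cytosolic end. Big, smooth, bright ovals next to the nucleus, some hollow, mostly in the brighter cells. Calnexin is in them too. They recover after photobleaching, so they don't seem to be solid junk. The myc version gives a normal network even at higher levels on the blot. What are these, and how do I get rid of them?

These are almost certainly whorls of organised smooth ER, or OSER. EGFP dimerises weakly, and when it is concentrated on the cytosolic face of the ER, molecules on opposing membranes stick together and zip them into stacks. That fits the calnexin, the hollow centres, the recovery after bleaching and the normal network with myc.

Introduce A206K into the EGFP, or swap in mEGFP, keeping the linker and tail anchor unchanged. The name follows wild-type GFP numbering, so the alanine is usually residue 207 in your EGFP sequence. Transfect the old and new versions side by side and count cells with ovals at matched brightness. Their disappearance with the mutant confirms the cause, with no need for electron microscopy.

If a few persist in the brightest cells, use less DNA or a weaker promoter and image earlier, around 12 to 16 hours. Failing that, try HaloTag or SNAP-tag for live imaging, or return to myc for fixed cells. Don't assume another fluorescent protein is safe because it is called monomeric, as several still form whorls. I'd also leave affected cells out of any trafficking or mobility measurements you've already made.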